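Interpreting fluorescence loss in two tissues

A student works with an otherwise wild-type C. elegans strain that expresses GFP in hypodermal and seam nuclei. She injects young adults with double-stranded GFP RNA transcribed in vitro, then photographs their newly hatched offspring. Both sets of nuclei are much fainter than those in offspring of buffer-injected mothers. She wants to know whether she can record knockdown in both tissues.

She can, and the ordinary explanation of systemic RNAi applies. The assumption that neighboring tissues are silenced together becomes unreliable when the trigger is made inside just one of them. An intron-spaced hairpin expressed from the hypodermal promoter dpy-7syn1, for example, can darken the hypodermis while seam fluorescence looks normal. Laboratories have had mixed results with spread from transgenes, so anyone using such a construct should check it with reporters.

Here, however, the RNA was injected into the mother. It reaches her germ line and passes into embryos before either tissue exists. Both lineages can therefore receive the trigger, and seam silencing does not depend on export from the hypodermis.

The analysis proceeds in the usual way. She should compare larvae of the same age, set an unsaturated exposure for each tissue on the buffer controls, and keep those settings for the treated group. She should then score offspring from several mothers as having absent, reduced or unchanged signal in each tissue. No special promoter or transport mutant is needed to accept the result.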